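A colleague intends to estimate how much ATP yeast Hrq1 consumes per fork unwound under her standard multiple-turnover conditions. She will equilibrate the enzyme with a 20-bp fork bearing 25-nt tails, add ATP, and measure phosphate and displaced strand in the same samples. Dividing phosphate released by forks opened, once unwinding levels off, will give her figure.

Her denominator depends on mixing order. Hrq1 opens roughly half as many of these forks when preloaded on DNA as when given ATP first, which could make it look wasteful.

She should add a matched reaction in which Hrq1, ATP and MgCl2 spend 5 min at 37 °C before fork is added (finally 100 nM, 2 mM, 10 mM and 2 nM, respectively). Phosphate must be measured in both orders, subtracting whatever is present at the start. She should report each ratio with its order, leading with the reaction that unwinds more.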